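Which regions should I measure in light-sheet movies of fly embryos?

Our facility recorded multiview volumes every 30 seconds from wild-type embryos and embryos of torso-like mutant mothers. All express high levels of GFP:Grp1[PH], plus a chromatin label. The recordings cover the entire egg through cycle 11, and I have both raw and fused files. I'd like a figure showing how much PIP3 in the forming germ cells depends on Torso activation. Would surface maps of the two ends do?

Best answer: Your images record wherever an abundant probe accumulates, and Torso-dependent PIP3 is only one possible cause. The ends can keep glowing without Torso-like, and without Torso the glow can even widen. Other lipids, membrane folds or Torso-independent PIP3 might be responsible. A surface map could therefore make your mutants look unaffected.

Crop to the posterior in the sharpest raw view and check that individual bud rims are resolved. If they aren't, reimage at higher resolution. Outline each bud in three dimensions, making a shell over its rim and an interior that excludes the nucleus. Keep shell pixels exceeding 1.05 times the perinuclear cytoplasmic mean, and calculate mean shell intensity divided by mean interior intensity. Each embryo contributes its bud average per frame.

Use chromatin to set cycle 10 metaphase as zero, and plot from −300 seconds. Timing matters because GCL already degrades Torso in normal buds, leaving a small difference that you could miss at −150 seconds. Metaphase is your likely test point, but it rests on sparse torso evidence, so confirm it for torso-like in independent pilot movies.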